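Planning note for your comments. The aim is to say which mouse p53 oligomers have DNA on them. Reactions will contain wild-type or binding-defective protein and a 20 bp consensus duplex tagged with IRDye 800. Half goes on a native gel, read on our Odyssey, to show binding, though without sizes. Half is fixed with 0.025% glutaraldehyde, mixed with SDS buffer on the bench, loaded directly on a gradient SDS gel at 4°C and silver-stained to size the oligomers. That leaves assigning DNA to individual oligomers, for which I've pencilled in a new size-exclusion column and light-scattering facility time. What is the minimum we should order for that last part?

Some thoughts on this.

The missing information is which sized band contains DNA. Size exclusion with light scattering could address that, but a 20 bp duplex adds only about 13 kDa to a tetramer of roughly 175 kDa, and complexes can rearrange on dilution. Matching native bands to SDS bands is also unsafe, since the two halves differ in fixation, detergent and what is detected.

The fixed half, however, already contains the infrared duplex, and the Odyssey can image an SDS gel. What matters is whether DNA stays with the protein. SDS normally releases it, and glutaraldehyde couples protein to duplex DNA poorly. Yet these samples are crosslinked, never heated, loaded directly and run cold. Crosslinks within and between subunits could preserve enough of the bound structure to retain some duplex without a covalent bond to it. The duplex itself should stay annealed, and infrared detection needs only a small surviving fraction.

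Free probe should run far ahead of the oligomers, while the binding-defective protein tests for incidental trapping or dye sticking. Silver staining could compromise fluorescence, so the gel must be scanned first, then stained and the images overlaid. A fluorescent oligomer band specific to wild type would identify a DNA-bearing species. A dark band would not prove that the oligomer was unbound in solution, because it may have lost DNA in SDS.

Detectable retention seems more likely than not, and the planned gel will test it at no extra cost. The minimum order is therefore nothing. Scan that gel at 800 nm before silver staining, and revisit the column and facility time only if native binding is clear but no specific signal survives.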